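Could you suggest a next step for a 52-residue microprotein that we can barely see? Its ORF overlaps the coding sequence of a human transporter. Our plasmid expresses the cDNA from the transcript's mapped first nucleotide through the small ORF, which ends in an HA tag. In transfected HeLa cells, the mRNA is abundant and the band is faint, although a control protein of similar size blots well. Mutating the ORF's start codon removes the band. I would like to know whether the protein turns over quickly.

Go ahead with a standard turnover experiment. Treat cells with MG132 or vehicle for about four hours, blot for HA, and follow with a cycloheximide chase, loading enough lysate to quantify the band. Accumulation with the inhibitor and rapid loss during the chase would support proteasomal degradation.

Weak expression can be a cloning artifact when an internal ORF keeps only its Kozak context, because ribosomes may skip a start deprived of its native upstream sequence. Your insert begins at the transcript's first nucleotide, so that sequence is already present and no recloning is needed.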